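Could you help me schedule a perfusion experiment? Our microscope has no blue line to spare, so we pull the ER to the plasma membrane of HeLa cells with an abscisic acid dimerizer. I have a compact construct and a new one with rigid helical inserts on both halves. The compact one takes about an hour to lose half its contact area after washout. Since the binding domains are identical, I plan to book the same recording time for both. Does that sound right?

Book considerably longer for the extended construct. Shared binding domains do not guarantee shared kinetics, and effective concentration wrongly suggests that the compact tether holds longest. Expect longer rigid spacers to give contacts that form sooner, grow larger, dissolve more slowly and settle further above baseline.

Pilot both at matched expression and dose to measure the difference. Fit contact area after washout to A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Schedule from each construct's own half-time, ln2/k_off, and confirm return to baseline before dosing again.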